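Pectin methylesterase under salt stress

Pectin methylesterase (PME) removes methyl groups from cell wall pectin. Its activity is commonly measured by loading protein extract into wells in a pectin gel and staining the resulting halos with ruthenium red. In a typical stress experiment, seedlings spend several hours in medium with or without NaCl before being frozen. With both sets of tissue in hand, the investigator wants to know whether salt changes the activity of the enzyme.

Salt appears to stimulate existing PME without increasing its amount. Extraction replaces the ions around the enzyme, so treated and untreated samples can look alike on a common plate. Extract with 500 mM KCl to keep NaCl out of the controls, then divide each extract between gels with and without 100 mM added NaCl, matching protein and buffer volume. Larger halos on salted gels indicate direct activation. Next, dot-blot wall pectin from both seedling groups with the antibody 2F4, which detects de-esterified pectin. A stronger signal after treatment supports activation in the plant, although it does not prove it.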